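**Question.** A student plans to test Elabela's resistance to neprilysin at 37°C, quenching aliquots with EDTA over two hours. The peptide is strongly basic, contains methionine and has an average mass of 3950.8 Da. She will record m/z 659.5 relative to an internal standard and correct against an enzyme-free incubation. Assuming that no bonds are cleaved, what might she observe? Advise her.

**Model answer.** She is estimating a total through a property that only some of its members may keep. Those that lose it drop out of the count, so the total reads low. Counting microglia in mixed cultures with the lectin IB4 has this weakness: round cells shine, while branched ones can fade into the background.

Here the property is mass, which methionine oxidation raises by 16 Da per oxygen. The extent can't be deduced beforehand, but in this system it can approach half the peptide. She may see a substantial decline and wrongly call Elabela a substrate.

Because the oxidized chains remain uncleaved, she must include them. After inspecting full scans of the first and last aliquots, she should add the oxidized ions, expected at 662.1 and 664.8, to every run. Each needs its own integration window, as sulfoxides usually elute earlier. The enzyme-free correction is unreliable, since oxidation may differ when the enzyme preparation is present. Percent uncleaved is 100 × R(t)/R(0), where R is the summed full-length area divided by the internal standard's.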